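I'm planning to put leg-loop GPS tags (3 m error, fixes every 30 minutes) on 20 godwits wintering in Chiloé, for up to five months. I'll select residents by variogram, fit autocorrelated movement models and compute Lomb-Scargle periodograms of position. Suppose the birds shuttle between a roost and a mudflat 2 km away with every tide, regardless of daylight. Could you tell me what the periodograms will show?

Let's draw one bird's position along the line from roost to mudflat. It sits at one end around high water and at the other around low water, completing a round trip every 12.42 hours on average. We get a roughly square wave, 2 km from top to bottom, sampled about 25 times per cycle. The 3 m error is negligible on that scale, and because the movement is bounded, the variogram will level off with tidal ripples and the bird should qualify as resident.

Now we ask whether the fix schedule could create peaks. Half-hourly sampling resolves periods down to one hour, so the tidal cycle is comfortably within range. Random missed fixes mostly raise the noise floor. Regular gaps, such as a solar tag shutting down at night, could add sidebands near 25.8 and 8.2 hours. However, we would need to lose a large part of every day before those rivalled a signal this strong, and nothing here suggests that. We can check by plotting the periodogram of the sampling schedule alongside.

Could we confuse the tide with a 12-hour harmonic of a daily routine? Those frequencies are about 1.93 and 2.00 cycles per day, and separating them takes roughly 15 days of data. Five months gives us about ten times the resolution we need, so even tags that fail after a month or two will do.

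We should therefore see a sharp, dominant peak at about 12.4 hours in each bird, strongest along the roost-to-mudflat axis. The abrupt commutes will add smaller harmonics near 4.1 hours and, if the stays are unequal, 6.2 hours. Spring-neap variation may add a small neighbour at 12.0 hours, and unequal successive tides may put some power near 24 to 26 hours. We expect no strong daily peak, and those minor features would not imply a response to daylight.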